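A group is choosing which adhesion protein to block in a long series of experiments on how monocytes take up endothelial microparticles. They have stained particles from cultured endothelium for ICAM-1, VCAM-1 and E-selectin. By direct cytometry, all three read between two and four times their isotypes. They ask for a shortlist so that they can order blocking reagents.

The shortlist depends on which proteins are really detectable, so begin with what produces each ratio. A stained particle emits baseline light B, light from nonspecifically attached antibody N, and target-dependent light S. The isotype contributes its own sticking, I. Thus:

Ratio to isotype = (B + N + S) / (B + I).

Whenever N exceeds I, the ratio exceeds one even without antigen. Since N differs between antibodies, ranking these ratios could simply select the stickiest reagent.

Isolating S requires particles that supply B + N alone. For each protein, choose cells confirmed to lack it, preferably several types. Prepare their microparticles and the endothelial ones identically in serum-free medium. Stain equal amounts with the same clone, fluorochrome and concentration, alongside a known positive control. Then:

S ≈ endothelial particle fluorescence − negative particle fluorescence.

Shortlist proteins whose difference consistently exceeds the variation among negative preparations, and confirm the favorite by immunogold electron microscopy before committing. The others remain undetected, though possibly present. The blocking experiments can then test function.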